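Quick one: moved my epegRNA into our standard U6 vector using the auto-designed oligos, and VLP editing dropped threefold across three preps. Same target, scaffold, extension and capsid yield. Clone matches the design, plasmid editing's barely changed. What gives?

My best bet is that the oligo tool or vector added a 5′ G for U6 transcription, making a 21-nucleotide spacer. The clone would still match the design perfectly. At some targets that overhang can cut VLP editing severalfold, probably by weakening the epegRNA's binding to Cas9 and perhaps by slowing nicking. Plasmid transfection can hide a modest defect by continually supplying excess guide and editor, whereas VLPs deliver one limited dose. Capsid yield won't reveal it, because particles form with or without useful cargo.

Align the old and new plasmids directly against each other, from the promoter through the terminator, and look first at the transcription start. If a G has been gained, order oligos by hand to restore the old 20-nucleotide spacer, checking that the cloning overhang doesn't put the G back. A native first base, even T, can work, as can replacing that base with G. If the start changed in another way, likewise reproduce the old transcript exactly.

If the starts match, look for something the old backbone supplied outside your insert. Losing the 3′ tevopreQ1 motif would reduce stability, and losing an MS2 or com aptamer would reduce loading. An aptamer inside the scaffold is already accounted for if that sequence is truly identical. Also check for extra vector bases before the terminator, and restore whatever differs.

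If the whole transcript is identical, the new vector may simply express less guide in producer cells. Moving the entire original U6 cassette across should fix a promoter difference. If the new plasmid is much larger, adjust its mass to keep the same molar ratio.

To confirm, package the old, new and corrected constructs side by side and compare three doses below saturation, matched for capsid. Rescue by the corrected construct settles it. If it remains unclear, guide RT-qPCR on nuclease-treated particles, with a no-RT control, will help separate poor loading from poor activity.

Meanwhile, use the old vector for production, and turn off the tool's automatic G addition before anyone orders more epegRNAs for VLPs.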